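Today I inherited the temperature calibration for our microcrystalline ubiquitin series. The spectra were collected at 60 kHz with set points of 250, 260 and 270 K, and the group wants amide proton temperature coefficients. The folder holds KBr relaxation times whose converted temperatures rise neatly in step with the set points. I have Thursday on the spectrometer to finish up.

That neatness proves nothing, since the rotor's excess heat need not be constant. T1 could be stretching the span by half, leaving my coefficients a third too small. It can also disagree with the KBr shift by around 10 K. Findings elsewhere are mixed, so I must check our own probe.

What I need most is an independent reading. I'll spin sealed neat methanol at identical speed, flows and set points, converting its hydroxyl–methyl gap in ppm with T = 409.0 − 36.54Δ − 21.85Δ² (about 180–330 K).

Then I'll read KBr both ways. For T1 in seconds, I'll invert T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. For the shift in ppm, I'll remove field drift and apply T = T_ref − (δ − δ_ref)/0.025, using a slow-spinning reference of known temperature.

I'll tabulate absolute values and spans separately. If either span falls within 1–2 K of methanol's, methanol becomes my axis, with no averaging. Otherwise, the group gets coefficients on every scale. My report will list the discrepancies and note that the protein's radiofrequency heating went unmeasured.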